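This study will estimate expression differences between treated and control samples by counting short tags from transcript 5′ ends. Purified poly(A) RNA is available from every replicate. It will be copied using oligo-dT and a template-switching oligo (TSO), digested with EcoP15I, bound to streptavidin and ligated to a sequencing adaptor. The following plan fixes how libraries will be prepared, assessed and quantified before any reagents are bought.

A quick tally would treat everything recovered from the beads as a transcript start, although some reads may be byproducts of an unmodified oligo-dT primer. Discarding them afterward cannot recover the sequencing they consumed, so prevention comes first.

**Preparation.** We will suppress them by specifying 5′ biotin-TEG for the oligo-dT primer in addition to the TSO. Only the TSO will contain the handle used with the ligated adaptor in the last PCR. This condition is essential, since the beads will retain both cDNA ends and amplification must distinguish between them.

**Assessment.** For each pilot library, we will divide the number of raw reads containing the reverse-transcription primer, in either direction, by total raw reads. Evidence for suppression is limited, so we assume no particular reduction. Any change of enzyme or design will prompt a comparison of modified and unmodified primers on identical RNA.

**Quantification.** Gene counts will be scaled per million mapped tags, regardless of transcript length. We will flag internal EcoP15I sites, which can skew nearby counts roughly threefold, and verify fold changes with qRT-PCR.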